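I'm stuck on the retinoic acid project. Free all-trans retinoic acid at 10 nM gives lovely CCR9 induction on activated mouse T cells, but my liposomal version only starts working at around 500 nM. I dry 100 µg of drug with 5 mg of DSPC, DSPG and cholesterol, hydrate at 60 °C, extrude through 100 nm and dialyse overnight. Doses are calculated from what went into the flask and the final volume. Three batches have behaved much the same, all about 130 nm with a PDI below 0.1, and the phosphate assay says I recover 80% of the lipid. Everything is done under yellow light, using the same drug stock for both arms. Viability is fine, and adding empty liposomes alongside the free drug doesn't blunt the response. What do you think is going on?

My best bet is that the liposomes contain far less retinoic acid than you calculate, since phosphate only tracks the lipid, and size and PDI can look normal with almost no drug loaded. In order of likelihood:

- The drug is lost during preparation. Rigid DSPC/cholesterol bilayers probably accommodate it poorly, so crystals can stay on the extrusion membrane, while the ionised drug escapes during dialysis. Try replacing DSPC with DOPC, whose unsaturated chains pack more loosely and can hold much more of a lipophilic drug. The gain is uncertain for retinoic acid, so assay both versions. You can also try 25 µg per 5 mg lipid and a quick desalting spin column.
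- It is retained but released too slowly, as T cells take up few liposomes. Replacing DSPC with DOPC or POPC should help here too.
- It degrades during heating or dialysis, even under yellow light. Use argon and degassed buffer, and minimise time at 60 °C.

Before reformulating, dissolve some existing liposomes in ethanol and read absorbance near 350 nm against your stock, with empty liposomes as the blank. HPLC is better if the signal is weak, and also reveals degradation. About 2% of the expected drug would explain the whole shift. If it is low, sample the next batch after hydration, extrusion and dialysis, and extract the membrane too.

If the content is near expected, titrate the extract on T cells with matched solvent controls. Restored potency points to poor release.

Dose each batch by measured content from now on. If passive loading stays poor, try remote loading with a calcium acetate gradient.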